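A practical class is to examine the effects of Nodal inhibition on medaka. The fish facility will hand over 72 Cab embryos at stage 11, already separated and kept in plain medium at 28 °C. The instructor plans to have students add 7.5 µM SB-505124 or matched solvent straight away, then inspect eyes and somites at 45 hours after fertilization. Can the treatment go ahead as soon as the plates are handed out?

Work backward from what the students will count. The number of embryos showing a defect equals the number treated, multiplied by the fraction that stay intact, multiplied by the fraction of intact embryos affected. A useful schedule has to keep both fractions high.

The first fraction is at risk when medaka receive a Nodal inhibitor before the blastula stage, because they can then disintegrate, a thinly documented effect with no known cause. These embryos, however, arrive at stage 11, which is the blastula stage. They will have spent all of cleavage in plain medium, so that early exposure cannot occur and there is nothing to wait for.

The second fraction requires a treatment that still produces the phenotype. Adding 7.5 µM SB-505124 at stage 11 gives somite loss, severe central nervous system defects and frequent cyclopia. These can be scored reliably at late segmentation, which the 45-hour inspection allows, and the solvent group supplies the baseline.

The plan meets both conditions, so the students should add the drug as soon as they have their plates.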